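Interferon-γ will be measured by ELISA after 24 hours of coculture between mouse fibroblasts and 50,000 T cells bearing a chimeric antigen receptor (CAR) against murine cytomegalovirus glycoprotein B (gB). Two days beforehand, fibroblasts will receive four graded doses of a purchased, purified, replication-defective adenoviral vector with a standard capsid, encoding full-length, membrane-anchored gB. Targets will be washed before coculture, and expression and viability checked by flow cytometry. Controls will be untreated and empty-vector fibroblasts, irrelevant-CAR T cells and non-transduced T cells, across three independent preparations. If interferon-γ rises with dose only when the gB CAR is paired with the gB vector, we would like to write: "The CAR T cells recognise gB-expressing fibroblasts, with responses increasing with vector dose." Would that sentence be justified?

The ELISA reports total interferon-γ accumulated in the well, so the issue is whether anything other than recognition of gB on fibroblasts could produce the proposed pattern.

Adenoviral exposure could provoke innate signals in the fibroblasts that stimulate T cells in a dose-dependent way. That should also occur with empty vector, however. If gB expression itself stressed the targets or made them generally stimulatory, the irrelevant-CAR and non-transduced T cells should respond too. Tonic signalling by the gB CAR would appear against untreated targets. None of these explains a response confined to the matched pairing.

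A subtler possibility is that the T cells see gB delivered with the inoculum, which would also track dose and require the correct CAR. This would be a serious concern with an enveloped vector or a crude preparation containing producer-cell membranes. Adenovirus has no envelope, though, and a standard capsid does not display the encoded glycoprotein. Purification, the two-day interval and washing further limit carryover. Because the gB is membrane-anchored and its expression will be checked by flow cytometry, protein made by the fibroblasts is the reasonable source of antigen.

Real recognition could be missed if the mouse fibroblasts transduce poorly, or the trend could flatten if high doses kill them. The expression and viability measurements address both, and neither would create the specific rise being proposed.

The remaining consideration is the wording. A higher dose may increase the fraction of cells expressing gB, the amount per cell, or both, but the sentence claims only a relationship with vector dose. It makes no claim about killing or about recognition of cytomegalovirus-infected cells.

If the stated pattern holds across the three preparations, the sentence is justified as written.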